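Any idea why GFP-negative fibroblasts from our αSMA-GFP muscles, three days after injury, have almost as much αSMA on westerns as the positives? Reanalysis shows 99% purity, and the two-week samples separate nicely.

My best bet is that the reporter lags behind endogenous αSMA at day 3, so newly activated fibroblasts still fall in the negative gate. By two weeks it has caught up. Your 99% purity only confirms that you sorted correctly on GFP, and tighter gates can't remove cells that aren't green yet.

Less likely, the negative gate includes myoblasts, which are abundant then and express αSMA, or the antibody sees other actins.

Cytospin both fractions and stain for αSMA (clone 1A4), PDGFRα and MyoD. Fibroblasts positive for αSMA but lacking GFP mean the reporter is missing them. MyoD-positive cells call for excluding integrin α7. If the negatives barely stain, check the blot antibody and load less protein to avoid saturation.

If it is the reporter, fix day 3 cells and sort on intracellular αSMA. For live cells, use two weeks or an earlier day when co-staining shows that GFP and αSMA agree, accepting that the biology will differ from day 3.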